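Dear student,

A magnetic stirrer's job in making microparticles is to break polymer solution into droplets of consistent size. Batches from one stirrer agree, but another model at the same speed can shift the size substantially, possibly through its motor or magnetic coupling.

Similarly, an outline on a brain scan is supposed to isolate a small hearing centre. Draw it by hand and tinnitus patients can seem unusually responsive, but use a template and the difference may disappear. Nobody knows why. In each case, the replicates all pass through one arrangement whose influence goes unmeasured.

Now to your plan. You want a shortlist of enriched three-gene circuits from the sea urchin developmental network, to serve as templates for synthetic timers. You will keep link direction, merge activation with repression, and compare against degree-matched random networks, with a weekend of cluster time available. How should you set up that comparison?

Most programs would draw all your random networks from one chain of edge switches. That chain is your stirrer. Its networks can be so alike that the background variation looks too small, and you could spend months building a circuit that was never exceptional. The statistic is your outline, since many programs quietly test a circuit's share of connected triads, and counts can give the opposite answer.

Choose your statistic first, and compute both. Then run at least four chains with separate seeds, because even 10,000 networks do not ensure reproducible significance. Unlike stirrers, chains ought to agree once they sample properly, so answer mismatched histograms with more switches before and between samples. Shortlist only the circuits that hold up in all four.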